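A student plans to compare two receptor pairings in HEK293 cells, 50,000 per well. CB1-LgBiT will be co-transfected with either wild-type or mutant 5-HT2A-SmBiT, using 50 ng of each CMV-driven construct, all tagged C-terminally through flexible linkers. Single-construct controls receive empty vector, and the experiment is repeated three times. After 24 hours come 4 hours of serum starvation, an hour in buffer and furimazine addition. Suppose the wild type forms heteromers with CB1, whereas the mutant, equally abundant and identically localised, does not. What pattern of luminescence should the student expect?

Equal DNA need not yield equal surface receptor, since some protein is degraded or retained inside the cell. Your premise of equal abundance and localisation removes that difference, though, and both C-terminal tags face the cytoplasm, where flexible linkers should let them meet.

From there, a fragment can remain unpaired, join its partner within a heteromer, or join one on a passing receptor. Could that last route light up the mutant just as strongly? LgBiT and SmBiT bind weakly and reversibly, with a dissociation constant near 190 µM. CMV-driven expression and confinement to membranes raise their local concentration, so some bystander signal is likely. To erase the difference, however, chance encounters would have to complement nearly as much LgBiT as a real heteromer does. That is unlikely with this weak pair at an ordinary DNA dose, although crowding can compress the ratio.

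Starvation and buffer exchange then remove serum serotonin and perhaps a few cells, similarly for both pairings. Finally, furimazine crosses membranes and reports complemented enzyme both at the surface and inside, so internal complexes are not left out. Reading at the same interval after addition keeps signal decay comparable.

Expect the highest luminescence from CB1 with wild-type 5-HT2A, a clearly lower signal with the mutant, and near-background readings from single constructs, with LgBiT alone perhaps slightly above SmBiT alone. The mutant will probably exceed those controls because of chance encounters. The wild type's excess over the mutant is the evidence for heteromerisation, though its exact size cannot be predicted.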